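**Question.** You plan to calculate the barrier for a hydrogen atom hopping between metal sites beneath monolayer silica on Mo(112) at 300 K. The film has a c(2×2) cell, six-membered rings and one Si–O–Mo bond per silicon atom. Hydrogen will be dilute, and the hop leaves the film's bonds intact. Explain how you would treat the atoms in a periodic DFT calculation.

**Model answer.** Motion beneath a thin cover raises the question of how that cover lines up with its support. If it can slide, its alignment during reaction may be unknown. For weakly bound bilayer silica on ruthenium, relaxed and laterally pinned treatments can differ by some 0.7 eV in a barrier, probably through the placement of the rings, so both must be carried into the kinetics.

Such ambiguity needs a sheet that can shift without breaking bonds. Here every silicon is tied through oxygen to molybdenum, so chemistry fixes the registry.

One ordinary calculation is enough. Fix the bottom metal layers, relax the film, hydrogen and upper metal layers, and connect the optimized endpoints with a nudged elastic band.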